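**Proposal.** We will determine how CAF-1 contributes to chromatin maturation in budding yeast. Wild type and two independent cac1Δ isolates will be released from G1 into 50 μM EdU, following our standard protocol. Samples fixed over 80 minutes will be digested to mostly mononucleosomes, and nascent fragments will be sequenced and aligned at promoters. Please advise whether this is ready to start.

**Review.** My concern is that the tracer participates in the process being followed, and no culture goes without it. Measurements of this kind can burden a system that is already compromised, and the damage then gets attributed to the condition under study. In chilled, brightly lit plants, for instance, frequent pulses used to read photosynthesis can inhibit it and pass for cold injury.

Your equivalent would be an EdU injury passing for a CAF-1 phenotype. Unlabelled cac1Δ replicates roughly on time, but this dose can activate its checkpoint and severely impede S phase while sparing wild type. The evidence is qualitative and the mechanism unexplained. Still, a shared protocol cannot be assumed fair, and agreement between your isolates would not help, since both could suffer alike.

Please rewrite this around a heavy-to-light shift for all strains. Grow at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, arrest for 90 minutes, and hold for another 60 in light medium with alpha factor. Release at 23°C without EdU. Resolve the nucleosomal DNA on CsCl gradients, then compare promoter profiles between replicated heavy-light and unreplicated heavy-heavy DNA from each digest.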